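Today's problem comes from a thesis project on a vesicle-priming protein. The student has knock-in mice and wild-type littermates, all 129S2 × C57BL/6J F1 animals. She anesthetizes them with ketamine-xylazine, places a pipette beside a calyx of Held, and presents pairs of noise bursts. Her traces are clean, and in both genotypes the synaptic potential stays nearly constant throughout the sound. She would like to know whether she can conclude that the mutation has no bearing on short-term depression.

Traces like these arise because the auditory pathway is active even in silence. In these hybrids, the calyx may transmit some sixty spikes a second before any stimulus. Each spike uses vesicles, so what she calls baseline is probably a depressed state already.

Let f be the fraction depleted per spike and τ the recovery time constant. Then the ratio of evoked to baseline strength is roughly (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate). Raise the spontaneous rate and the ratio approaches one in both genotypes. She cannot yet conclude anything about her protein.

Her most important move is to put the allele on pure C57BL/6J, where resting rates are about half as high or less. She should record littermates at 30–60 days and confirm their hearing with auditory brainstem responses, since this strain loses high frequencies with age.

Next, she counts spontaneous spikes in every neuron. The valuable ones fire below 20 Hz, and she must record two or three cells for each one of those she needs.

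She then delivers 400 ms of broadband noise at 80 dB SPL, which sustains about 150 Hz. A second burst follows after 40–1280 ms to probe recovery, with each sweep lasting 4 s. Because the EPSP peak runs into the spike, she measures its maximum rate of rise, averages that over the last 50 ms of the burst, and divides by the pre-sound baseline.

Finally, she plots the ratio against spontaneous rate and tests genotype separately on either side of 20 Hz, since pooling dilutes differences. She also verifies similar spontaneous and evoked rates, because a mutant that merely fires faster at rest will seem to depress less.

Bear in mind that the evidence covers few mice and one cross. Her own controls are the check: slow cells should settle near 60% of baseline, and recovery should have a time constant of around 200 ms.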